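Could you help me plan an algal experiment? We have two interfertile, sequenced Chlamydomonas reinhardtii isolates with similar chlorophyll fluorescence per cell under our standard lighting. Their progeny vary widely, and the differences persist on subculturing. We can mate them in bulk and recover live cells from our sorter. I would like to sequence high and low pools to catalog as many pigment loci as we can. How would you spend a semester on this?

Pooled allele frequencies shift because cells inherit chromosome segments that make them brighter or dimmer. After a single meiosis those segments are long, and one containing both brightening and dimming alleles may barely shift at all. Repeated sorting does little for such a segment, whereas further crossovers can expose its loci and place them more precisely. I would give the semester to crossing first.

**Crossing.** Mate the isolates and germinate the zygospores. Then mate the progeny randomly in bulk and germinate again, twice, for three meioses altogether. Remove unmated cells each time, keep plenty of zygospores, and do not select on pigment, which could eliminate alleles still tied to opposing neighbors.

**Sorting.** Grow over a million haploid progeny under uniform light. Use one mating type if you have a marker, or otherwise keep them vegetative in nitrogen-replete medium. Correct fluorescence for size and collect about 100,000 cells from each outer 5%. If time remains, let each pool recover and sort it toward the same extreme twice more. Sacrifice these repeats before any crossing round.

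**Sequencing.** Submit both pools and a control pair taken before and after sorting without regard to fluorescence.

**Analysis.** Tabulate reads by allele and pool at each variant. Calculate G = 2Σ O ln(O/E), where O is the observed count and E is row total times column total divided by grand total. Sign it by the frequency difference so adjacent opposites stay separate. Apply tricube smoothing and call local highs and lows. The yeast window of roughly 40 kb may need adjusting. Pick a threshold at which control peaks divided by experimental peaks gives an acceptable false discovery rate.

**Checks.** Confirm that an independent replicate matches better than permuted peak positions. This advice rests on limited yeast work, with uneven results elsewhere, so map some first-generation progeny identically to learn whether it helps in your alga.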